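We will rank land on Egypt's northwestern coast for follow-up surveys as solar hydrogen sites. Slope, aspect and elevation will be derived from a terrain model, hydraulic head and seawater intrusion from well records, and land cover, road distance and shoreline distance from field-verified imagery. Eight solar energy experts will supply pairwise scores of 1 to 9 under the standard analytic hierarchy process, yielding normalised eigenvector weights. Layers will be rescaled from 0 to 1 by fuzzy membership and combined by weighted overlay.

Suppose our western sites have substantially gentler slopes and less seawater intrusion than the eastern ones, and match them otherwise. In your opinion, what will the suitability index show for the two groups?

The western advantage has to survive three steps: measurement, rescaling and weighting. Slope comes from the terrain model and intrusion from interpolated well records. Both procedures smooth local detail, but substantial differences between two groups of sites should remain in the layers.

Fuzzy membership then converts each value into a suitability score. Both functions must decrease, so that gentler slopes and less intrusion score higher. A difference could be lost if both groups fell on the same flat part of a function, for instance if all slopes counted as fully suitable. Erasing the whole advantage would require this to happen for both criteria, which is unlikely when the differences are substantial and the functions span the study area's range. Even then, the result would be a tie.

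The experts' comparisons could also be circular or otherwise inconsistent, making the weights unreliable. The standard analytic hierarchy process checks for this with a consistency ratio, conventionally requiring revision above 0.1. More decisively, the principal eigenvector of a positive comparison matrix has only positive entries, even when the judgements conflict. Inconsistency could change the size of the gap, but reversing it would require a negative weight or some criterion favouring the east, and neither exists here.

In the overlay, the matched criteria contribute equally and cancel from the comparison. What remains is the slope weight multiplied by the difference in slope membership, plus the intrusion weight multiplied by the difference in intrusion membership. Both terms favour the west.

The western sites will therefore have the higher suitability index and rank ahead for follow-up surveys. The margin depends on those two weights and the membership curves, so the groups could still share a broad suitability class, but their order does not depend on the experts' exact scores.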